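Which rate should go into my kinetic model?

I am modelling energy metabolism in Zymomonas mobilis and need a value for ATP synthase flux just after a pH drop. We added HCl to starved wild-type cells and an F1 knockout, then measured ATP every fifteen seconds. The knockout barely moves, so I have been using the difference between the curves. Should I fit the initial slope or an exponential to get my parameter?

Before fitting either, establish that the difference represents the synthase. A starved F1 knockout can also be poor at making ATP through glycolysis, so it could stay flat whatever caused the wild-type rise. An FO knockout with healthy metabolism can still gain ATP after acid. Your parameter could be inflated by that whole residual response. Neither behaviour is well explained, so test your own strains.

1. Add an FO knockout. Verify that both mutants have lost every wild-type allele, since Zymomonas is polyploid. Grow all three strains near pH 6 with equal aeration, as the mutants need oxygen and tolerate acid poorly.
2. Starve them for about three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, with 2 mM magnesium sulfate.
3. Move each batch into 10 mM phosphate and divide it three ways. One portion gets HCl titrated to lower the pH by 3.5 units, one gets a mock addition, and one gets glucose to 5 mM.
4. Record absolute ATP per biomass as well as fold change. For each pulse, compute R(t) = [ATP(t) − ATP(0)]pulse − [ATP(t) − ATP(0)]mock.
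5. Look at glucose first, because this decides everything else. A knockout that falls well short of wild type cannot be your baseline, however good its sequencing or viable counts look.
6. With a knockout that passes, compute R(wild type) − R(mutant) for acid. Keep that knockout's own rise as a separate, unexplained term.
7. Cross-check ATP hydrolysis in washed membranes, including wild type given the FO inhibitor DCCD at 100 µM for 30 minutes. Expect almost none without F1, and roughly half without FO or with DCCD. Remaining hydrolysis does not prove synthesis.

Now fit the initial slope of the curve from step 6. Treat it as a provisional net rate in starved cells, which cannot establish oxidative phosphorylation during growth. If neither knockout passes, these data cannot supply your parameter.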